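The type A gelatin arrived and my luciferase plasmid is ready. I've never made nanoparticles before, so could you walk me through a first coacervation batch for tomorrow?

Start with small batches in plain water, where positively charged gelatin binds the plasmid without added salt. Dissolve the gelatin hot, but cool it to 37 °C before adding DNA. Hot mixing gives much larger, less uniform particles, possibly because tight packing needs gelatin's helices, which melt above about 40 °C. Gelatin lots vary, so make tomorrow a short screen using about 80 µg of DNA.

1. Swell 0.1 g of gelatin in 10 mL of nuclease-free water for 15 minutes, then dissolve at 55 °C. Check that the pH is about 6 and filter while warm. Prepare 2, 3, 5, 7 and 10 mg/mL portions, for gelatin to DNA mass ratios of 20:1 to 100:1.
2. Prepare five 150 µL portions of plasmid at 0.1 mg/mL in water. Avoid PBS, because salt weakens binding.
3. Equilibrate both sets of solutions at 37 °C. Keep the vortexer beside the heat block for consistent batches.
4. Add each DNA portion to 150 µL of gelatin and immediately vortex at full speed for one minute. Make a DNA-free control too.
5. Measure size by DLS and zeta potential, even if the tubes look clear. Aim for 150 to 200 nm and a polydispersity index near 0.2. Try 30:1 first, but measure every ratio, since a neutral one can clump between two good ones.
6. Spin a portion at about 20,000 g for 20 minutes, at around 30 °C. Measure supernatant DNA with a fluorescent dye or gel, digesting with proteinase K first so bound DNA isn't hidden. Small particles may need a harder, longer spin to pellet.

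If you get strings or flakes, move the ratio away from neutrality or halve both concentrations. If no ratio works, check the pH and try mixing at room temperature, as your gelatin's optimum may differ.

These particles can dissolve on dilution or in culture medium, so size them promptly and stabilise before cell work. Heat helps once they have formed, so give them four cycles of 30 minutes at 55 °C and 5 minutes at 0 °C. This probably gels the complexes, and avoids chemical crosslinkers that could bond to the DNA. Confirm survival by nanoparticle tracking counts before and after four hours in medium at 37 °C, expecting losses even after cycling.

If you later need sturdier particles, make them by acetone desolvation, crosslink them and load the plasmid afterwards.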